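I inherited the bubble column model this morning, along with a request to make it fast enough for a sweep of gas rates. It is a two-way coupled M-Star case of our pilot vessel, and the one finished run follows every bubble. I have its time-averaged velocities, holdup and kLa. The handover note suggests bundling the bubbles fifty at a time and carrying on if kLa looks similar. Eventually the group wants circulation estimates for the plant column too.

What has to survive the bundling? Only the bubbles move this liquid, so their total push does. A parcel of N pushes with N^n times one bubble's force, and M-Star's default for that third-law coupling exponent has been 0.5. My fifty would act like seven, costing roughly half the circulation.

Would the suggested check catch that? Probably not. Sluggish liquid holds bubbles longer, which adds area and keeps kLa looking respectable. Smaller bundles won't rescue me either, since even ten should lose about a third of the velocity.

So I'll look up the exponent in our version and set it to 1 first. Then I'll pick the smallest parcel I can afford, because large ones tend to pull kLa down under full coupling. Velocity, holdup and kLa each get their own comparison with the finished run.

The plant column may not tolerate n = 1. If its surface goes unstable or local gas fractions exceed one, I'll try 0.9, remembering that only N^(n−1) of the force gets through. I'll need measured circulation and holdup to defend that pairing.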